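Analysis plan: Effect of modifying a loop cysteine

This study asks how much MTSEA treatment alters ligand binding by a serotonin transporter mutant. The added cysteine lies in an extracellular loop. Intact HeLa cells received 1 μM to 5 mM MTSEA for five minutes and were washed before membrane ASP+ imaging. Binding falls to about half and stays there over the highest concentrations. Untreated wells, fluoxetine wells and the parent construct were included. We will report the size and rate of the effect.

Partial inhibition can mislead when a cysteine faces the cytoplasm, because even millimolar MTSEA may not reach it until enough detergent is added. Such sites require raising detergent until inhibition stops increasing, while confirming that binding survives. This cysteine is extracellular and meets the bath directly, so no detergent titration is needed and we will analyze the intact cells as usual.

1. We will subtract the fluoxetine background from membrane fluorescence and normalize to untreated wells.
2. We will fit binding against MTSEA concentration, leaving the lower plateau free.
3. We will take the IC50 as the concentration giving half the maximal loss and calculate k = ln(2)/(300 s × IC50), with concentration in molar units.
4. We will compare the parent construct, attributing the effect to the added cysteine if the background reaction is much slower.
5. Provided that control holds, we will report the plateau, with its confidence interval, as a partial effect of modification on binding under our assay conditions.

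We will not infer from reduced binding that the loop contacts substrate.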